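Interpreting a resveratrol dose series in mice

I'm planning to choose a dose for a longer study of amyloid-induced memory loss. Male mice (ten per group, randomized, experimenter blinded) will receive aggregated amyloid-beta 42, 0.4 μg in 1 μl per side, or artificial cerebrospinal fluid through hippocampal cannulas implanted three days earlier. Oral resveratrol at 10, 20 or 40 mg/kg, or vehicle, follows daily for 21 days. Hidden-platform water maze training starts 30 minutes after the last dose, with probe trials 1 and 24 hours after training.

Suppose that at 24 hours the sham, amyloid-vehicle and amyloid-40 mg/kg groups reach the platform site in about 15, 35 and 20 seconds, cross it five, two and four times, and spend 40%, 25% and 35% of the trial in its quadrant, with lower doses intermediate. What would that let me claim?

Consider what the mouse has been through when it enters the pool: surgery, a hippocampal infusion and three weeks of daily dosing. If amyloid slowed its swimming and resveratrol restored it, latency and crossings could change without any change in memory. But explaining 35 versus 15 seconds would require it to swim at less than half the sham speed, which is unlikely weeks after a small local infusion, with surgery shared by both groups. A slow mouse that remembers the location should also still concentrate its search there. Your amyloid mice spend 25% of the trial in the target quadrant, exactly chance, while the others show a preference. Speed is a poor explanation for that pattern, and your tracking files can confirm it.

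The mouse also starts training 30 minutes after its last dose, with resveratrol and its conjugates circulating. The parent compound clears quickly, so little should remain at the 24-hour probe, making a direct effect on that swim unlikely. An acute contribution to learning or consolidation remains possible. That limits claims about mechanism, but matters little when choosing a dose for continued daily treatment.

An hour after training, the mouse searches and finds no platform, which could weaken its preference the next day. However, every group gets that single experience, and the shams' 40% shows that a useful memory survives it.

Assuming the differences hold statistically, you could claim that resveratrol dose-dependently reduced the amyloid-induced spatial memory deficit in male mice, with 40 mg/kg recovering roughly two-thirds to three-quarters of the gap across the three measures. The training curves and one-hour probe will help distinguish better learning from better retention, while neuroprotection or amyloid clearance would need tissue evidence. I would take 40 mg/kg into the longer study as the best dose tested.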